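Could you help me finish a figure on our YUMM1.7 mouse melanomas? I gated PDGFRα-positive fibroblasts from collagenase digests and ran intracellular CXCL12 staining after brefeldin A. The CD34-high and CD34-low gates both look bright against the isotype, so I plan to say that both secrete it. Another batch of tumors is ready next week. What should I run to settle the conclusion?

Above all, add a surface-only stain and sort both gates for Cxcl12 qPCR. Your "intracellular" stain includes CXCL12 stuck to the membrane, and in CD34-low cells that could be over half the brightness. It is real antigen, so the isotype looks clean, and brefeldin A won't clear it.

Next week, allow about four hours of brefeldin A, starting in the digest. Split every tumor, staining one portion cold and intact before fixing and permeabilizing, and the other afterward. Match the antibody, concentration and voltages, and subtract each portion's own background from the medians. For each gate, total minus surface approximates what is inside, while surface over total gives the share outside. Fixation makes this unvalidated estimate rough, so also try masking the surface with the unlabeled clone before internal staining.

Claim production where internal protein and RNA agree, as protein alone might be endocytosed. Mostly surface staining with little RNA suggests capture, though some production is still possible. Look at melanoma cells and endothelium too. For now, write that both subsets stained positive in an assay that cannot tell synthesis from surface binding.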